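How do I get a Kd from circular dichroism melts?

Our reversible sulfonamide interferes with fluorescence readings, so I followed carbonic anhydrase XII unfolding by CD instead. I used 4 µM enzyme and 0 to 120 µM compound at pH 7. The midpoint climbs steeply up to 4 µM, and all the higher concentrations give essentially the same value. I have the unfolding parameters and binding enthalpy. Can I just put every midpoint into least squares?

That would understate the affinity. Whichever instrument detects unfolding, equilibrium predicts that excess ligand keeps raising Tm. Picomolar binders can stall at 1:1, possibly because they dissociate too slowly during heating, and least squares compensates by inflating Kd.

Verify your active enzyme concentration, Pt, and add melts between 2 and 8 µM. Then force the model through the ligand-free midpoint, T₀, and the first saturated point (total ligand Lt, midpoint Tm). In kelvin and molar units, calculate:

ΔGu = ΔHu(1 − Tm/T₀) + ΔCp[Tm − T₀ − Tm ln(Tm/T₀)]

Ku = exp(−ΔGu/RTm)

Kd(Tm) = Lt/(Ku − 1) − Pt/(2Ku)

Use your binding enthalpy and the van 't Hoff equation to reach the reporting temperature. Show the later points without fitting them.

This remedy has little validation, so test it on your system. Weaken binding by repeating at pH 5, with unfolding parameters for that buffer. Divide each Kd by (1 + 10^(pKs − pH))(1 + 10^(pH − pKz)), where pKs and pKz are the sulfonamide and zinc-bound water pKa values. The resulting intrinsic constants should agree within about twofold.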